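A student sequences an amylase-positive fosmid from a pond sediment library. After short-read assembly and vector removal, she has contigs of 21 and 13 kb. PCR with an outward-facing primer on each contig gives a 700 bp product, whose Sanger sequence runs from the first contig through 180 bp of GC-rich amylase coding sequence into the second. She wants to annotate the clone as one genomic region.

Question 1: When can two contigs from one fosmid have separate origins?

Answer: This happens when two inserts and two full vector copies alternate in one circle. Short-read assembly collapses the copies, and vector removal conceals the arrangement, even at a normal total insert length.

Question 2: Does that apply here?

Answer: It does not. Vector would separate such inserts, but her sequenced product connects the contigs through amylase sequence alone.

Question 3: What should she do next?

Answer: She should close the gap with the Sanger sequence and annotate one continuous insert as usual.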